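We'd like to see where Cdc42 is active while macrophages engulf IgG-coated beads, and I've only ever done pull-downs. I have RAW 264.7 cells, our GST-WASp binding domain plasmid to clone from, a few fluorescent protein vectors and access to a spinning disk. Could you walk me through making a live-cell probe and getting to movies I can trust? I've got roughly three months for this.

I'd make a translocation probe from your WASp domain and image it against a membrane marker. Three months is realistic.

Spend the first three weeks cloning the GTPase-binding domain (roughly human residues 201 to 321) behind dimericTomato with a short flexible linker, or order dimericTomato-wGBD (Addgene 191450). The dimeric tag pairs two domains and improves recruitment. Avoid two WASp domains back to back, which can put the probe on the membrane before stimulation. Make an H246D/H249D binding-dead version alongside, plus mEGFP-CAAX. Cups contain folded membrane and can look bright without any activation, so both controls matter. Clone a single-domain mEGFP fusion as a backup, to pair with mCherry-CAAX.

Use the next three weeks for validation, initially in HeLa if available. Cdc42 Q61L should recruit the probe but not the mutant. Overexpressed active Rac1 can also bind it, so test specificity by activating endogenous Rac with a membrane-recruited TIAM1 fragment, which should do little. Meanwhile, optimise electroporation of low-passage RAW cells with endotoxin-free DNA, and check that the probe is mostly cytosolic at rest. Image 16 to 24 hours later and choose dim cells, because excess probe sequesters Cdc42 and stalls engulfment.

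Coat 3 to 5 µm polystyrene beads with about 1 mg/ml IgG for an hour, then wash. Image in glass-bottom dishes at 37°C with a 60x or 100x objective, adding five to ten beads per cell on the stage. Start with 100 ms exposures at low power and five to seven planes 1 µm apart, every 10 to 15 seconds for 15 minutes. Begin before the beads land, because activation is early. Expect signal in the advancing pseudopods that fades around closure.

That leaves six weeks for movies and analysis. Measure background-subtracted probe-to-marker ratios at the cup relative to membrane elsewhere, align events to closure, and aim for 20 to 30 cells across three independent days. I'd trust the result if the mutant shows no comparable enrichment, Cdc42 knockdown reduces the signal, and expressing cells engulf as quickly as their untransfected neighbours.

If transfection is limiting, use lentivirus and sort for low expression. If contrast stays poor with both probes, try a Cdc42 FRET sensor, provided your microscope has suitable channels.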